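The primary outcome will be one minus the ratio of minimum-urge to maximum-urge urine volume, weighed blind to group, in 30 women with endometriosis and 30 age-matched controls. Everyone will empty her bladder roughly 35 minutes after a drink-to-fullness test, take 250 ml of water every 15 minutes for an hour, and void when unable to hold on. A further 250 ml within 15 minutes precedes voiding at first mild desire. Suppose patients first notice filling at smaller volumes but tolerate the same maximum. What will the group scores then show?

The score responds to two voided volumes, and represents the fraction of maximum tolerated volume lying above the first mild desire. With the maximum unchanged, an earlier first desire lowers the ratio and raises the score. If there were no sensory difference, both groups would void similar volumes at each stage and score alike.

One possible distortion is the brisk diuresis during the second filling. After this much water, urine may arrive at roughly 10 to 15 ml per minute. Because the endpoint is volume, differences in gastric emptying or urine production mainly change when it is reached. A two-minute delay in reaching the toilet would add roughly 20 to 30 ml in both groups, leaving their difference largely intact. A compulsory 15-minute wait could conceal early thresholds, but the protocol only sets a limit for finishing the drink, so participants can void as soon as desire appears.

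Another possibility is incomplete emptying, since voided volume omits residual urine and the maximum hold comes first. Urine left behind in patients could imitate earlier sensation or, depending on the void affected, obscure it. To cancel a threshold difference of several tens of millilitres, however, retention would have to differ between groups by a similar amount. One voluntary hold is unlikely to cause that in women without voiding dysfunction, and any effect of the fixed order is shared by the controls.

The endometriosis group should therefore have the higher mean score. As an illustration, with a maximum of 500 ml in both groups, first desire at 200 ml in controls gives 0.60, whereas 125 ml in patients gives 0.75. The higher score would reflect earlier awareness of filling with unchanged tolerance, which reporting the two volumes alongside it would make clear.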